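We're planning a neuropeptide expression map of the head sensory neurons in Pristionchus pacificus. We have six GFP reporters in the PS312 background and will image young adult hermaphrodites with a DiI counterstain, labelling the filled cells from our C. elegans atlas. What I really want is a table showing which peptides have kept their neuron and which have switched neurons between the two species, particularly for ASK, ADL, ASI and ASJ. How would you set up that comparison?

A table built from the atlas labels could report switches that are only naming errors. The three dorsal DiI cells look like ASK, ADL and ASI, but in P. pacificus they are most likely ADF, ASK and ADL, front to back. The posterior cell has the ADL-like axon, which bypasses the amphid commissure and branches dorsally and ventrally. A peptide conserved in ADL would thus appear to have moved to ASI. Settle the identities before comparing anything.

1. Wash well-fed young adults once in M9 and divide them between two tubes.
2. Incubate each batch for two hours at about 23°C in 300 µl M9, one with DiI and one with DiO, diluted 1:150 (6.7 µM). Use nontransgenic PS312 for this comparison, since DiO and GFP are both green.
3. Wash twice in 800 µl M9 and leave the worms on OP50-seeded NGM for about 30 minutes.
4. Find the single dorsal DiO cell on each side. If it matches the posterior position in the DiI trio, call it AM2 and count forward to AM4 and AM9. If it does not, verify the stain on C. elegans and trace axons before naming.
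5. Identify AM1 (ASH) and AM8 (ASJ) by position and DiI filling.
6. Stain the six reporter lines with DiI and score GFP overlap by AM number. Do not name a cell from the peptide it expresses, as that would assume the conservation you are testing.

Give the proposed homolog its own column. AM2 is well supported as ADL, while ASK for AM4 and ADF for AM9 are provisional, the latter resting mainly on the bulbous base beneath its two cilia. Enter ASI as not assessed by this stain. Then build your table by comparing AM2 with C. elegans ADL, AM4 with ASK, AM9 with ADF, AM1 with ASH and AM8 with ASJ.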